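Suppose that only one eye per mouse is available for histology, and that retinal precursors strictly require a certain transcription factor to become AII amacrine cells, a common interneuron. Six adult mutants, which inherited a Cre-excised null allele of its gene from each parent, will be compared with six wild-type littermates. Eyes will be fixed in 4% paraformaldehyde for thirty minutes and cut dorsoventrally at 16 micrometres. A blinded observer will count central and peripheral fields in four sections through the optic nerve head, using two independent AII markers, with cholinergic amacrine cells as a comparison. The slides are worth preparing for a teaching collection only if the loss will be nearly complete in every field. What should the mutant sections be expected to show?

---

Because each parent passed on an allele that was already excised, your mutants have lacked a working copy since fertilization. The mention of Cre might suggest patchy deletion, with some precursors escaping and expanding into columns of normal retina. That requires recombination to occur within the developing animal, however. Here, every retinal cell descends from a zygote with two null alleles, so there are no intact precursors to repopulate either centre or periphery.

Could the retina make up the deficit as it matures? Any maternal protein or RNA in the egg would be degraded or diluted long before amacrine cells are born. Your premise of a strict requirement rules out substitution by another factor, and the adult mouse retina does not spontaneously regenerate neurons. The affected precursors may die or adopt other fates, but neither route supplies AII cells.

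Those redirected cells, or ordinary neighbours, might express one of your markers, since few markers are exclusive to a single type. That could leave occasional stained cell bodies. They are unlikely to carry both independent markers and also have the position and shape of AII cells, so they should not obscure the loss. Wild-type littermates will show that the staining works after your fixation, while cholinergic cells provide a comparison within the mutant tissue.

Having only one eye is no real limitation, because both share the genotype. AII cells are normally plentiful across the retina, so four sections from each of six animals should make their absence obvious.

You should expect essentially no AII cells in any mutant field, central or peripheral, against a regular row along the inner edge of the inner nuclear layer in controls. Cholinergic cells should remain, assuming they do not also need this factor. Given your premise, I am highly confident of the AII loss, and the slides are worth preparing as planned.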